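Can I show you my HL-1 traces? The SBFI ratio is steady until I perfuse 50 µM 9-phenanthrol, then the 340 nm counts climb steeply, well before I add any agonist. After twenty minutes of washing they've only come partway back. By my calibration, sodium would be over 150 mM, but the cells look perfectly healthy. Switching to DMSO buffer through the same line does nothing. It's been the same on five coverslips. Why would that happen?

From your description, you are most likely seeing fluorescence from 9-phenanthrol itself. It absorbs UV and is lipophilic, so it can accumulate in cells, add to the 340 nm signal and wash out slowly. Sodium above 150 mM would exceed that in a normal bath, and your DMSO control clears the solvent and solution switch.

1. Perfuse 50 µM over cells without SBFI, using identical settings. A similar rise and slow washout confirms the artefact.
2. Repeat on a bare coverslip to see how much comes from the bath or drug retained in the tubing. A negative result here alone doesn't clear the drug, because cells concentrate it.
3. Check your raw 380 nm traces. A real sodium rise usually lowers that signal, whereas added fluorescence leaves it flat or raises it.

For the next attempt, I'd use ING-2, excited around 490 to 520 nm, and repeat the dye-free control. It isn't ratiometric, so normalise to baseline. To keep SBFI, try the TRPM4 blocker NBA after the same optical check. Avoid CBA, which blocks mouse TRPM4 poorly. Knockdown or patch clamp is the fallback.

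Don't convert the affected traces to sodium, because background subtraction is unreliable while the drug accumulates. Clean the chamber and flush the line with ethanol and then buffer to prevent carryover.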